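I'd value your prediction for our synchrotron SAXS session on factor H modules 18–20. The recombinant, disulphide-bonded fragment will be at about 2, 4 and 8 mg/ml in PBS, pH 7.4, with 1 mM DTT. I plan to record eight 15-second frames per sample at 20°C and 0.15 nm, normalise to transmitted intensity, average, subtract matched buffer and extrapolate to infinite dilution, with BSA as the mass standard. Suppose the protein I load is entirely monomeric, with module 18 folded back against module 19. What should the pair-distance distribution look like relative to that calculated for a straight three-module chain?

SAXS gives you, in effect, a histogram of all the distances within the molecule. Each of these modules is roughly 3.5–4 nm long, so a straight chain of three gives an early peak from distances within modules, then a long, nearly linear decline to about 11 nm. The longest distances come from pairs between 18 and 20, and those are what folding back shortens.

Could two minutes in the beam obscure that? Radicals tend to aggregate protein, which would add long distances and make a bent molecule look extended. But you have DTT as a scavenger, and this is an ordinary exposure on a modest-flux beamline where 15-second frames are used. A much brighter beam would call for flow or attenuation. Your eight frames also record any change with dose, so overlay them before averaging and drop any that drift upwards at low angle. With that routine step and the mass check against BSA, I wouldn't expect damage to alter the answer.

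So I predict a shorter, more compact distribution than the straight-chain calculation. It should reach zero at roughly 7–9 nm, depending on how tightly 18 folds back. The early peak, near 1.5–2 nm, should persist, while weight moves from the tail into a broader peak or shoulder around 3–4 nm. The radius of gyration will be smaller too, with the forward scattering still corresponding to a monomer of about 21 kDa.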